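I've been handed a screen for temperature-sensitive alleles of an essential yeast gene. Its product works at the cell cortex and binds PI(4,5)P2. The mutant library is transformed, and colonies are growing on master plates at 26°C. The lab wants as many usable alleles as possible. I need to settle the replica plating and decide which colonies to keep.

The ligand matters here, because PI(4,5)P2 rises with heat. That might prop up a weakened binding pocket, and could explain why certain mutants fail at 35°C but grow at 37°C. I therefore can't treat my hottest plate as the strictest. From the first round, every master gets copied to 26, 35, and 37°C. Two days later, I'll save whatever grows at 26°C and fails at either higher temperature. Adding 35°C afterward would only test colonies I had already chosen. Reversal may not occur for this gene, and comparing the warm replicas will let me check.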